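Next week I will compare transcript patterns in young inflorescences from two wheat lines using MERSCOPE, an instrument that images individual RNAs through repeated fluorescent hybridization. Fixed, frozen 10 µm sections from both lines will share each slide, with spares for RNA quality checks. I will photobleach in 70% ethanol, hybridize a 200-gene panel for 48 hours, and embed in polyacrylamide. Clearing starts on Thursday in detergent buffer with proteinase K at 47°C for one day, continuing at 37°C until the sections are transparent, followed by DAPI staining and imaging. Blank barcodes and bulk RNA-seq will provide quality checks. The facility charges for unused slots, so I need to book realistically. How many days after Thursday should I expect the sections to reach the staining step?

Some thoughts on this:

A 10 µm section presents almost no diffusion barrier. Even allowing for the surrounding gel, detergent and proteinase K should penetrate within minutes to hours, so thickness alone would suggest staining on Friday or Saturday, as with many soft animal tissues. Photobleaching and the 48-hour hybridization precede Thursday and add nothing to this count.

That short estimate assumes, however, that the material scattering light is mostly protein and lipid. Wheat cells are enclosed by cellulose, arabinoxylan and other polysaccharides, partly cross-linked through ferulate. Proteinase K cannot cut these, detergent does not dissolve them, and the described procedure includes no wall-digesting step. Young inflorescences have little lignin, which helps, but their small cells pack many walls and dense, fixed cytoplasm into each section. The cytoplasm can be digested, whereas the walls will outlast any extension of this incubation. This calls the endpoint itself into question, since full transparency will probably never arrive and waiting for it could forfeit every slot.

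Whether incompletely cleared sections are usable does not follow from their composition. It has been shown by experiment, on a modest amount of material, that thin sections of young wheat inflorescence can decode well while still visible. Fluorescent background is the more useful guide, although no numerical cutoff exists.

The booking should follow a fixed clock, with staining on Monday, day four. After one day of proteinase K at 47°C, the slides can wait at 37°C in buffer lacking the enzyme. Readiness then rests on two checks. Autofluorescence should fall across the initial 3–8 hour photobleach and remain low on the day, with a further 3 hours of light if necessary, and nuclei should be distinct with DAPI. Confidence is high that transparency is the wrong test, and moderate for the exact timings.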